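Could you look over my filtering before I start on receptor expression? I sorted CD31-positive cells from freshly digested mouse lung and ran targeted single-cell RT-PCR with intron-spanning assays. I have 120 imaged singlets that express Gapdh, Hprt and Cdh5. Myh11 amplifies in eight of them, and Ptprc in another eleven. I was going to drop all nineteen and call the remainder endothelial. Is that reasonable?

Yes, go ahead. Excluding on any Myh11 signal causes trouble when nearly all candidates carry a trace of it, as can happen with endothelium freshly taken from the muscular wall of the aorta. There the rule can wipe out the population, and you would have to judge Myh11 against its level in real smooth muscle cells, then verify identity with other genes from both lineages.

Your lung cells show Myh11 in only eight of 120, so there is no widespread background to accommodate. I would proceed as follows.

1. Remove the eight Myh11-positive cells as possible mural contaminants or doublets.
2. Remove the eleven Ptprc-positive cells, since leukocyte transcripts could distort your receptor profiles.
3. Record the losses separately for each marker. Losing about a sixth of a sorted sample is unremarkable.
4. Check that the remaining 101 cells generally express Gpr116 and Eltd1, and begin the receptor analysis.

A relaxed Myh11 threshold would gain you very few cells and could admit the contaminants you want to remove.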